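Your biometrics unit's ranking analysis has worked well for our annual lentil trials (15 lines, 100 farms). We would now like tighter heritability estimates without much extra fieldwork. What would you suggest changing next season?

I'd test about 30 lines on the same 100 farms, still three per farm. Heritability depends on a variance among lines, and with only 15, that variance has a relative standard error of about 38% even if every line is measured perfectly. Thirty lines lowers that floor to 26%. Dropping from 20 farms per line to ten gives back some of the gain, but usually leaves you ahead.

- Draw the extra lines from the same breeding population, because adding extreme checks changes the heritability you are estimating.
- Use a balanced, connected allocation, spreading each line across your growing areas.
- Carry over about five lines and analyse seasons together. Pooling your past trials costs no fieldwork and helps separate genetic variance from line by year interaction.
- If farmers are willing, try four plots each, which adds information for a third more plots.

For weakly heritable traits, with plot heritability around 0.1, extra lines help little, and a fourth plot or more farms is the better investment. The same applies if these 15 lines are the only ones you care about. Keep replication up too if some lines already come first or last almost everywhere, since their uncertain scores get little weight, pulling the genetic variance down.

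Before packing seed, simulate rankings for 15, 24, 30 and 40 lines using your current estimates and a larger genetic variance, and compare interval widths, bias and failed fits. Report single-plot heritability alongside the line-mean figure, since the latter will fall with fewer farms per line even when the genetics are unchanged.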